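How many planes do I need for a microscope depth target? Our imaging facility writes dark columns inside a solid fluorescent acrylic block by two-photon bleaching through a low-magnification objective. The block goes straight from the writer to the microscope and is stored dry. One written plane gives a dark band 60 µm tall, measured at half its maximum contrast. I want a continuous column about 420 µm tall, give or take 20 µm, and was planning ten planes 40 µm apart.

Best answer: A feature written through a low-magnification lens has a strongly exposed core and weaker margins above and below, and its measured height includes some of those margins. This matters when liquid resin is polymerised in layers and then developed. Overlapping layers can distort or come apart in the solvent, probably because their margins are poorly crosslinked, and the spacing must then be found from developed stacks.

Your block goes directly to the microscope. It is solid throughout, and there is no wash for the written region to survive. You only need the dark bands to overlap, so the ordinary geometric calculation applies.

1. Take the band height as h = 60 µm, and use the same half-contrast definition for the ends of the column.
2. Choose a spacing s below h. Your 40 µm gives 20 µm of overlap between neighbours.
3. Calculate the height of N planes from H = (N − 1)s + h. Rearranging gives N = (420 − 60)/40 + 1 = 10, as you planned.
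4. Make sure that all these distances refer to depth inside the acrylic. With a low-aperture air objective, the focus moves roughly 1.5 times as far as the stage, so check whether your software already corrects for refraction.
5. Write the ten planes with the power, speed and line spacing used for your single band. The first and last centres will be 360 µm apart.
6. Acquire a z stack at low power to avoid further bleaching. Plot intensity along the column, confirm that it stays dark throughout, and measure between the half-contrast points at its ends.

Some ripple in darkness is normal, and overlapping exposures may shift the ends slightly. If the column is continuous and measures 400–440 µm, the target is ready to use.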